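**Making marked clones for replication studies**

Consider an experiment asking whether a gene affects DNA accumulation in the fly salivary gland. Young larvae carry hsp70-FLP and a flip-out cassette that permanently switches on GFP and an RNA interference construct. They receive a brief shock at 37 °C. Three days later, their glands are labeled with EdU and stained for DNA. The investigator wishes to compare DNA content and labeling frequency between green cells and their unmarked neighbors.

The conventional shock is appropriate. Temperature becomes a concern when hsp70-CycE is used to start S phase simultaneously across a gland. That job calls for 35 °C, because 37 °C staggers entry, probably as cells regain transcription at different rates. Here, heat triggers a permanent recombination event, and three days pass before measurement, so short differences in recovery have no bearing on the comparison. Retain 37 °C, adjust the duration to obtain a useful mixture of marked and unmarked cells, and compare them within each gland, treating larvae as the replicates.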